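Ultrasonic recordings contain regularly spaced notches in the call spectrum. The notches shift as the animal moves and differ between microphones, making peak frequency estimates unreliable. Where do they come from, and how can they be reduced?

This is almost certainly comb filtering, where the direct call overlaps a reflection from the floor, a wall, water or the microphone mount. The delay depends on position, so the notches move.

To find the surface, divide the speed of sound by the notch spacing. In air, 5 kHz spacing means about 7 cm of extra path. Wide spacing suggests something near the microphone or animal, or a grazing reflection.

Put microphones on thin stands, ideally a metre from surfaces, and cover remaining reflectors with acoustic foam. Alternatively, mount them flush in a large rigid panel. Confirm the improvement by playing a sweep.

For existing recordings, use the cleanest channel or average power spectra across microphones, and report spectral centroid, which is less sensitive to notches than peak frequency.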